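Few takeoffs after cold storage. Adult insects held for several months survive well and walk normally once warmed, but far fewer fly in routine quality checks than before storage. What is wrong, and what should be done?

Most likely the insects have not finished recovering. Flight demands much more than walking, and after months of cold it can take days to return, especially if they entered diapause. Hold them at rearing temperature under long days, with food and water, and test separate groups of about 30 after 1, 3, 7 and 14 days. Include unstored controls to catch a cool or dim test arena. If flight returns, build that recovery period into the routine.

The next possibility is depleted reserves or dehydration. Compare mass and fat body with unstored insects, and compare recovery with food against water alone. If feeding makes the difference, feed well before storage and keep the humidity up.

If flight stays poor, dissect about ten from each group. Thin, shrunken flight muscles suggest breakdown, which some species reverse after dormancy and others do not. Full muscles in well fed insects point more towards chilling injury or ageing. Insects that are still dormant may also be able to fly but ignore the routine test, so try something the species normally flees, with escape on foot blocked. For chilling injury, try storing a few degrees warmer or giving a warm break of about two hours daily, on a small batch first.

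Should nothing restore flight, use fresh stock wherever flight matters and keep the stored insects for breeding, provided they remain fertile. Testing a sample monthly during the next storage run will show how long you can safely hold them.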